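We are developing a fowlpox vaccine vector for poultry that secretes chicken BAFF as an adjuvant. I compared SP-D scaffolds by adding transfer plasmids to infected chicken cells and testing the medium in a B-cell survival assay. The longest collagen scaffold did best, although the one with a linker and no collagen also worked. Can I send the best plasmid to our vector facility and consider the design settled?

Send both plasmids and have the two viruses made together. In vaccinia, a collagen-containing screen winner can be poorly expressed from the genome and lose to a collagen-free linker fusion, even with unchanged cassettes and cells. Whether fowlpox behaves likewise is untested, and further transfections cannot tell you.

Infect production cells with sequenced, titred stocks, keeping multiplicity and harvest time equal. Find the dilution of each medium that gives the same submaximal survival signal. Adopt the recombinant whose medium reproducibly tolerates more dilution, provided it replicates like the empty vector.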